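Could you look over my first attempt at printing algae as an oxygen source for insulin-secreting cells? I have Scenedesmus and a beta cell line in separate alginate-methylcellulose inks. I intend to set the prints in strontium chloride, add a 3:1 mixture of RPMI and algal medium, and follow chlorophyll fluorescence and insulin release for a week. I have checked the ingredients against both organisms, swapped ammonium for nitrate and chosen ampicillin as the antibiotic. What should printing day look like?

Your schedule needs one addition, which is five minutes in algal TRIS-phosphate (TP) medium straight after crosslinking. Even with compatible ingredients, going directly from strontium into the mixture can leave algae that look fine that evening but die within days.

1. Have TP ready, with 0.75 g/L sodium nitrate replacing ammonium chloride.
2. Give the prints ten minutes in 70 mM SrCl₂, then aspirate.
3. Cover them completely with TP at once and set a five-minute timer. A brief dip does little, and plain buffer is untested.
4. Change to your mixture, with serum, supplements and algal trace elements at full strength.
5. Culture at 37 °C and 5% CO₂ under red light (590–660 nm, about 100 µmol photons/m²/s), since continuous white light can kill most beta cells.

This protection is established for just one strain, so include unsoaked prints and algal prints left in TP. Compare greening and photosynthetic yield on days one, four and seven, checking dissolved oxygen if soaked prints start slowly. Stain the beta cells for viability with and without soaking, because an acceptable insulin stimulation index can conceal extensive death.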